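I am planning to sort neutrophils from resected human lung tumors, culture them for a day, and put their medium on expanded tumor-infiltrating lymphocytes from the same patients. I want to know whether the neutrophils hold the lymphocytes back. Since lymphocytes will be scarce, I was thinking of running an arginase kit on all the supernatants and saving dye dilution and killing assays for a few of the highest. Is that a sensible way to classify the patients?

I would spend the lymphocytes on functional assays, because the kit cannot tell you the direction of the effect.

Consider unstimulated human neutrophils in RPMI with 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum. Their 24-hour supernatant has substantial arginase activity, yet it makes fresh, bead-activated T cells proliferate more. Gradual arginine depletion makes it suppressive at 48 hours and abolishes proliferation at 72. Tumor neutrophils and expanded lymphocytes may behave differently, so find out with your own material.

1. Check your medium. Standard RPMI has about 1 mM arginine, which can prevent suppression. The formulation above is a useful starting point.

2. Fix the neutrophil density, ideally at 2.5 million/ml, and shrink the volume if yields are poor. In the system I described, 0.25 million/ml gives no suppression even at 72 hours.

3. Collect at your planned 24 hours, adding 30 minutes, 48 hours and 72 hours when material allows.

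4. Pair each culture with one containing 1 mM nor-NOHA from the moment of plating. This blocks arginase and can expose stimulation hidden by depletion.

5. Incubate cell-free medium alongside, with and without the drug, since nor-NOHA will reach your lymphocytes too. Measure dye dilution against the matching control.

6. If you see suppression, test whether 500 to 1,000 µM arginine or 100 µM INCB001158 prevents it when included from the beginning of conditioning.

7. Measure killing separately. For one kind of pre-expanded, antigen-specific T cell, and possibly others, uninhibited 72-hour supernatant improves tumor killing while reducing proliferation only moderately.

8. If a boost appears, repeat the nor-NOHA conditioning in both dialyzed and complete serum, each with cell-free controls, and compare raw proliferation. Treat a boost confined to dialyzed serum as dependent on the medium.

With limited cells, run the 24-hour pair and its controls for every patient you can, and classify patients by what their lymphocytes do.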